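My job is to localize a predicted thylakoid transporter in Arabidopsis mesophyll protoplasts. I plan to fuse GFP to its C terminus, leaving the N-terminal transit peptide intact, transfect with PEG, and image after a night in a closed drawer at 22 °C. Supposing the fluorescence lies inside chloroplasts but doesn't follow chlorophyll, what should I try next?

The usual worry is that GFP masks the transit peptide, but my tag is at the other end.

What I haven't provided for is the onward journey. Making something and labelling it correctly won't move it if the cell isn't transporting it. Cas13 guide RNAs made from the U6 promoter mostly remain in the nucleus, for instance, so good sequences look useless against cytoplasmic targets.

My transporter could likewise be stranded in the stroma, and I would wrongly strike it off the thylakoid list.

The thylakoid protein SCY1 stays stromal in darkened protoplasts and reaches its membrane in light, probably helped by the stronger proton motive force. Mine may differ, so I'll test it. Five hours of illumination reportedly rescues cells kept dark, though that evidence is thin. The proper repeat is to split one transfection between growth light and darkness for 12 hours, timing the donors' day to match and including stromal and envelope markers. Darkness should show how far import alone gets it. If light shifts my fusion onto chlorophyll while the stromal marker stays distinct, I'll assign it to thylakoids.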